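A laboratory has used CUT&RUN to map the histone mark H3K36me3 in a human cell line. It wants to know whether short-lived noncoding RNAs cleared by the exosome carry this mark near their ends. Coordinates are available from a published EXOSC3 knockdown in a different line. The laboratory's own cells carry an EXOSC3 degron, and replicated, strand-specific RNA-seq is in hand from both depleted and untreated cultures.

A locus entered the list because its RNA appeared to rise when the exosome was impaired. Noise, overlapping transcription and cell type all affect that observation, so the list may mix responders with loci that do not respond here.

If a fraction f is unconfirmed, the mean signal at position x is

M(x) = (1 − f)C(x) + fU(x),

where C and U are the confirmed and unconfirmed means. Suppose C is flat and f is one fifth. Any peak in U then appears in M at a fifth of its height and supplies all of its shape. Adding similar loci only makes that peak smoother. Because M alone cannot reveal C, the loci must be sorted by their defining response, which leads to these steps.

1. Put RNA coverage on a scale of ten million mapped reads and average within each treatment.
2. Calculate (depleted + 1)/(untreated + 1) for each base and strand. The added ones prevent division by zero. Confirm loci with a sustained ratio of about two or more.
3. If practical, call transcripts anew from this ratio with a hidden Markov model favouring long segments. Exclude snRNAs, snoRNAs, rRNAs and tagging artefacts. Join same-strand pieces within 450 bp, adjusting that gap by RT-PCR. Discard calls below 100 nucleotides or in the bottom third of nonzero depleted coverage. Match to the list by at least 25% overlap of either length.
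4. Compare coverage and fold change between groups. Ample reads without accumulation argue against membership, although another nuclease could be responsible for decay. Scarce reads decide nothing.
5. Plot M, C and U in unscaled 500 bp windows at both ends, with coding and stable noncoding controls.
6. Characterise the class from C. Withhold features concentrated in U, and check those persisting in C for neighbouring genes and cleavage bias.
7. Compare boundaries with independently mapped ends, since misplacement flattens real features.

These settings rest on limited yeast evidence, so vary the cutoff and repeat in a second line if possible.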